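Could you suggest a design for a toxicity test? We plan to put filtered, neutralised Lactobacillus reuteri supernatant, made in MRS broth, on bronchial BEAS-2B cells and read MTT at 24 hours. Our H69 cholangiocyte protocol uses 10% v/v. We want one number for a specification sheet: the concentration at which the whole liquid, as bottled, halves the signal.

You will be dosing cells with a carrier as well as its contents, and injury from a heavy exposure is easily mistaken for a specific action. In brain slices, too much endothelin-1 constricts vessels and abolishes recorded spikes, probably by moving the tissue, which passes for neuronal inhibition.

MRS can likewise make harmless bacteria seem toxic. Unaided, it can halve the BEAS-2B signal at about 3%, a tenth of what H69 needs. However, your number describes the bottled liquid and attributes nothing to the bacteria. Whatever harm the broth does belongs in the answer.

So run an ordinary dose-response curve wide enough to cover both plateaus, say twofold steps from 16% to 0.0625%. Subtract blanks, express each reading as a percentage of untreated cells, and report the fitted IC50 for the whole preparation on BEAS-2B at 24 hours.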